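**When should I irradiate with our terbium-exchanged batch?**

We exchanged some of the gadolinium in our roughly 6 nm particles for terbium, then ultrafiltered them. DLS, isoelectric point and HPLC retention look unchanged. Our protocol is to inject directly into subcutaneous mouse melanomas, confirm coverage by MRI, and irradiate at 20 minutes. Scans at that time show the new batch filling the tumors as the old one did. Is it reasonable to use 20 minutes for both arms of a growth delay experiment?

**Best answer:** Yes, use 20 minutes for both.

Inheriting a schedule becomes risky when reprocessed particles of about 6–8 nm are given through a vein. They then have to reach the tumor from the bloodstream while the kidneys remove the excess. A size change too subtle for DLS may slow that removal, leaving plenty of metal circulating through healthy tissue when the beam comes on. That situation calls for Taylor dispersion sizing and a fresh blood and tumor time course.

You are putting the material straight into the tumor. The needle creates the contrast between tumor and surroundings, so your 20 minutes is not a wait for renal clearance. What counts is local coverage at treatment time, and your scans already show it.

Go ahead with your established protocol. Keep injection volume, rate and needle placement consistent, confirm coverage as you normally do, and stagger the injections so that every mouse gets the same delay. Randomize by tumor volume, and include your usual vehicle, particle-only and radiation-only controls.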